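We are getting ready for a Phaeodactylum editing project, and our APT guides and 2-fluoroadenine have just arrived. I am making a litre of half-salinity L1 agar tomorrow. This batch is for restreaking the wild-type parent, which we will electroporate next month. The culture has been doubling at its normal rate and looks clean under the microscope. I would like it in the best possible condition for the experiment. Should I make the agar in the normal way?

Yes, make ordinary half-salinity L1. The recipe changes when freshly edited cells go onto 10 µM 2-fluoroadenine, because including 5 µg/ml adenine at that stage lets many more APT knockouts grow into colonies. Tomorrow's plates will only maintain the unedited parent, so there are no knockouts to recover, and that dose of adenine would harm your stock. Leave out both compounds, streak the cells, and keep your usual light and temperature. Nearer the day, start a liquid culture in your standard medium and harvest it during exponential growth.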